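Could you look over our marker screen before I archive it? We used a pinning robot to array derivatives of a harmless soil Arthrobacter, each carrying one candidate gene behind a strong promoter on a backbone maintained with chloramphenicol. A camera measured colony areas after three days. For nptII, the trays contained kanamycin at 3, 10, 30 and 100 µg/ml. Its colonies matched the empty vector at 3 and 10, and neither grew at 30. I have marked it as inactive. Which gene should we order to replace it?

Hold the order, because your trays tested only kanamycin, on agar, at widely spaced doses. The same enzyme also modifies neomycin and G418, and a gene that fails with one drug can select with a relative or in liquid. A window narrower than twofold could also lie unseen between 10 and 30 µg/ml.

1. Pin the nptII strain and empty vector together on separate series of kanamycin, neomycin and G418. Doses do not transfer between drugs, so try 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml of each, extending upward if the control survives.
2. Have the robot inoculate matching broth microplates.
3. For each drug and medium, find the lowest dose that fully inhibits the control and the highest that supports the marked strain. These bound your window. If both stop at the same step, subdivide the interval below it.
4. Pins deposit dense patches, which can exaggerate resistance. Check any window by spreading fresh transformants beside a no-DNA control and confirming the plasmid in the colonies.

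None of these conditions is guaranteed to work. For now, archive the result as "no selection on kanamycin agar at four doses; related drugs and broth untested."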